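Nitrite measurements are meant to track how much benzene a nitrate-using microbial community has consumed. In heavily diluted cultures, though, nitrite appears before any benzene goes, probably because other microbes feed on vitamins in the medium. Early degradation is overstated.

Weighing single cells is meant to track biosynthesis. As mitosis begins, swelling can add to the measured gain, possibly through ion uptake, and synthesis receives the credit. Both methods assign to one process a total that two can feed.

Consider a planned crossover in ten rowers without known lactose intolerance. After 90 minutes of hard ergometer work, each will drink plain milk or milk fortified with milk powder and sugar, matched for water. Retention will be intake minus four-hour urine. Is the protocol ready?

Two processes lower urine output here as well: keeping water and failing to absorb it. The second acts like the vitamin feeders or the swelling, and tends to flatter the fortified milk.

Concentrated milk can be malabsorbed after hard exercise even in such volunteers, adding enough stool to cancel or reverse its lead. Suppose it saves 100 ml of urine per rower. Just two additional 700 g loose stools among the ten would remove about 120 ml per rower. The protocol therefore needs separate stool weighing after both drinks. Subtract stool water at fractions of 0.75 and 0.90, allow for sweat and respiration, and show each rower's paired results.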